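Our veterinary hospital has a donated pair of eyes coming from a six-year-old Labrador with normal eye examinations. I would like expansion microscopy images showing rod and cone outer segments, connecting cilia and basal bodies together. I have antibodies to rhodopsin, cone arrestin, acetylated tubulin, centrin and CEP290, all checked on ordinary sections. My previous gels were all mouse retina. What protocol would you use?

The standard mouse fixation, 15 minutes in 4% paraformaldehyde (PFA), badly damages dog outer segments, although their cilia look deceptively healthy. Fix roughly a hundred times longer, which improves preservation without noticeably limiting expansion or shifting ciliary proteins.

Take off the cornea and remove the lens and vitreous. **Use 4% PFA for 3 hours, followed by 2% PFA for 24 hours.** Only then cut 5 mm punches and peel away the pigment epithelium.

Anchor in 1.4% formaldehyde and 2% acrylamide at 37°C overnight. After 90 minutes in initiator-free monomer, polymerize with initiators for 45 minutes on ice and an hour at 37°C. Give the gels all 90 minutes in SDS buffer at 95°C before expanding and labeling.

Save an unexpanded section as your reference for rod and cone shape, using rhodopsin and cone arrestin to reveal tears or bulges. Separately, look for a gel diameter about 4.2 times the original, with centrin inside the axoneme and CEP290 outside. Experience with this schedule is limited, so run these checks on both eyes.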